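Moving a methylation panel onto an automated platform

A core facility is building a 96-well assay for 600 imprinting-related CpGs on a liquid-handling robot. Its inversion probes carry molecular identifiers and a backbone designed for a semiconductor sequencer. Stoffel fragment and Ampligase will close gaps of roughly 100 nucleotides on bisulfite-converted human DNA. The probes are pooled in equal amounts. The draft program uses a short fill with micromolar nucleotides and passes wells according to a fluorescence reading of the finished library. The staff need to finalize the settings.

Program a 16-hour fill at 50 °C, starting with 5–50 nM dNTPs, and validate it by sequencing. Neither the robot nor the sequencer changes the competition between correct circles and empty or chimeric products. Raising dNTPs to satisfy the polymerase's Km can lower the insert fraction, for reasons that remain unproven.

Supply is not the constraint. Maximum demand equals genome copies × targets × gap length. Here, 30,000 × 600 × 100 nucleotides is about 3 fmol, while 25 µL at 5 nM provides 125 fmol.

First review the design. Favor arms of about 28 nucleotides with low GC content and few CpGs, and replace CpG-dense targets where possible. Dispense 100 ng of DNA and 25 pM of each probe, since a tenth of that DNA leaves very few targets well covered. Denature, then hybridize for an hour at 54 °C and an hour at 50 °C.

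Have the robot add preheated mix to give 25 µL containing 50 nM dNTPs, 5 U Stoffel fragment, 1.25 U Ampligase, 0.5× Ampligase buffer, 1 mM NAD+ and 375 mM betaine. The enzyme and additive amounts are workable but unoptimized. Seal and incubate overnight, because short or hot fills sacrifice much of the insert fraction.

The evidence is limited and experience varies between laboratories, so test the whole panel at 5, 50 and 500 nM, each at 50 and 53 °C. The best concentration can move with temperature. Amplify and sequence all six conditions, because fluorescence also measures empty products. Sort reads into insert-containing, empty (under five bases between arms) and unrelated, and flag arms from different probes. From the conditions rich in inserts, adopt the one covering the most targets.

Finally, collapse reads by molecular identifier and compare methylation with an independent assay. Only about half the panel may reach 20 reads. Clients who need every marker or have little DNA should consider multiplex amplicon sequencing.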